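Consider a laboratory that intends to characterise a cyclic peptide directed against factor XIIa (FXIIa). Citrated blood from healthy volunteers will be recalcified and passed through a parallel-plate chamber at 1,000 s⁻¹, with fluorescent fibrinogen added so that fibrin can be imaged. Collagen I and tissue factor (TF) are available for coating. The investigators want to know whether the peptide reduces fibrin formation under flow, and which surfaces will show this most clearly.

It is tempting to test on collagen and reserve collagen/TF as a negative control, since TF is expected to bypass FXIIa. In this system, however, FXIIa supplies part of the drive to form fibrin even on immobilised TF. The FXIIa blocker corn trypsin inhibitor (CTI) removes substantially more fibrin there, in absolute terms, than on collagen alone, which barely clots. The obvious design therefore seeks efficacy where there is little to inhibit, and risks mistaking the intended action for an off-target one.

The reason for the larger effect is unsettled. TF might encourage factor XII activation, or FXIIa generated during blood handling might add to a modest TF trigger. Results also vary among laboratories, so the procedure includes a local check.

1. Coat pairs of 2 µL spots with collagen I at 50 µg/mL. Overlay the downstream spot with 500 pM TF.
2. Draw blood from about three donors into citrate alone, citrate with 40 µg/mL CTI, and citrate with peptide. Both inhibitors must be present from collection for the comparison to be fair.
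3. For each donor, also prepare blood with 1 µM inactivated factor VIIa, alone and together with CTI. Expect inactivated factor VIIa to suppress fibrin strongly on TF, and the combination to exceed either blocker.
4. Recalcify and perfuse each sample for eight minutes, in duplicate.
5. Subtract treated from untreated fibrin for each spot and donor. Report the baseline with this difference, because percentages mislead near background.
6. Check whether CTI removes more fibrin on the TF spot, by a margin greater than the variation between duplicates.

A TF-free, contact-triggered surface is still appropriate for isolating the contact pathway. For the present question, unless step 6 contradicts the expected pattern, adopt collagen/TF as a primary test surface and judge the peptide there against CTI.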